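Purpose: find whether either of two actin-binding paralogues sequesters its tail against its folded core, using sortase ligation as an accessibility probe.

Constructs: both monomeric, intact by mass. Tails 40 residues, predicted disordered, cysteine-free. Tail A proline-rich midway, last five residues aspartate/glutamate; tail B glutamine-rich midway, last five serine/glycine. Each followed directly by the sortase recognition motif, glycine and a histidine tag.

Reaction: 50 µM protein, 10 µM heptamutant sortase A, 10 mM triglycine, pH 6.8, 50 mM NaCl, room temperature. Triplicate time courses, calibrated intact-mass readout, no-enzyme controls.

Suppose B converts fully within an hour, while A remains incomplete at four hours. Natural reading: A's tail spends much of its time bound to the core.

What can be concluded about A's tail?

Slow ligation says that sortase processes A's motif poorly, so let's see what could cause that. Both proteins are monomeric and intact, which disposes of burial in an oligomer or a missing motif. Triglycine is in 200-fold excess, so reversal by the released tag should be minor, and the calibrated masses distinguish ligation from hydrolysis. I'd believe the difference.

But to blame the core, we need the two tails to react equally fast when free. Would they? The prolines are midway along, probably too far away to obstruct the enzyme directly. The last five residues, though, sit right against the motif. B has a flexible, neutral linker there, while A places about five negative charges at the edge of the enzyme's binding groove. At 50 mM NaCl, the screening length is a little over a nanometre, so those charges can influence docking. They could also pair with the histidine tag, partly protonated at pH 6.8, looping the motif into a less reactive shape. Neither effect needs a core.

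Could that be enough? A tenfold rate difference takes only about 1.4 kcal/mol, within reach of a few charge interactions. I can't predict the size or even the direction of the net effect, but neither replicates nor no-enzyme controls measure it. Raising the salt wouldn't settle things either, because that would also weaken an acidic tail's binding to the core.

So we can conclude that A's motif is less reactive in this construct, while sequestration remains unproven. I'd run both tails without their cores, keeping the motif, glycine, tag and conditions identical, and compare each protein's initial rate with that of its own free tail. If free A is just as slow, its sequence explains the result. Only if attaching the core slows A substantially more than B would I read this as evidence that A's tail is preferentially sequestered.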